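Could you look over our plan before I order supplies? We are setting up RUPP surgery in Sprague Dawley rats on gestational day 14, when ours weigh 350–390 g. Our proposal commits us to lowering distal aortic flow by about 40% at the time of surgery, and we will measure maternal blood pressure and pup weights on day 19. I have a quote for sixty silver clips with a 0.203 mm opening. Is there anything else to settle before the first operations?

Change the order first. A 0.203 mm clip will almost shut the aorta when you put it on. Even at 0.23 mm you should expect to lose around 85% of distal flow, and yours will be at least as severe. The familiar 40% does not describe aortic flow at placement. Perfusion pressure is a separate quantity, and the milder tissue flow deficits seen days later probably reflect compensation.

1. Write your target as a 35–40% fall in distal aortic flow during the first five minutes. Accept a published size only if its calibration matches that vessel, quantity and timing.

2. Make 0.43 mm (0.017 inch) your starting gap, and buy 0.38 and 0.48 mm spacers as well. The starting value rests on older calibration work, so postpone the bulk purchase until you have tested it.

3. In pilot dams, seat a transit-time flow probe downstream of the clip site, between the renal arteries and the iliac bifurcation. Holding anesthesia steady, record for ten minutes, apply the clip, and record for five more.

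4. For each dam, calculate the percentage reduction as 100 × (1 − flow after / flow before).

5. Open the gap if the reduction overshoots, and close it if it falls short. Make small changes, since flow does not vary in proportion to gap. Repeat the calibration whenever the rats' size or the clip design changes.

6. After recovery, check hindlimb movement, fetal survival and blood pressure. Tight clips occasionally paralyze the hindlimbs, and the full conventional operation can cost more than half the litter.

The wider clip may not produce the usual hypertension, so confirm your day 19 pressures before committing the main cohort. If you later decide that matching conventional RUPP matters more than your flow target, keep 0.203 mm and describe the restriction as severe.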